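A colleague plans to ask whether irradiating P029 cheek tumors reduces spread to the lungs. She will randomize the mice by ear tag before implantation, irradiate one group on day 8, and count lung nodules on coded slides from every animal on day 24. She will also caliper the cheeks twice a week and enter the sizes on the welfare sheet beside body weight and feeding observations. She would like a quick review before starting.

Check first whether any assignment or result depends on a caliper volume. Here none does, since allocation is random, treatment follows the calendar, and the outcome is a lung count. Trouble arises when irradiated P029 cheek readings, taken by one person who sees earlier ones, define enrollment or fold-change. Then 100 mm³ is often nearly nothing on CT, and calipers reflect only about 60% of CT change. Her readings simply support welfare monitoring alongside weight and feeding, so she needs neither baseline scans nor a blinded cheek comparison. Approve the plan as written.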